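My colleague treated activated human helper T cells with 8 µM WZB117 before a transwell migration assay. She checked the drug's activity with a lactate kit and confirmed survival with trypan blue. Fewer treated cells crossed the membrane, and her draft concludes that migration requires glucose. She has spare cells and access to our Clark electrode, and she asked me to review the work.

The conclusion is premature, because WZB117 can slow respiration from 1 µM while glycolysis persists until around 100 µM. Published findings are inconsistent, so she should check her own cells. Across 1 to 100 µM, she should record oxygen consumption before and for 25 minutes after dosing in glucose-free medium containing glutamine, then add glucose and measure lactate production. A usable dose must strongly suppress lactate while leaving respiration and viability within the vehicle range. Probably none will, and she should then test migration with glucose withdrawn and resupplied.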